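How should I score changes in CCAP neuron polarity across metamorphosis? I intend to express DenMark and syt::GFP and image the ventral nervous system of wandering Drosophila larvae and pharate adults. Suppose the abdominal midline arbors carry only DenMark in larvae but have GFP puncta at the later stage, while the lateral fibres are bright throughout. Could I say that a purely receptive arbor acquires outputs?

No, because the larval arbors already have outputs. They receive inputs and also make synapses with small clear vesicles, despite strong DenMark and little or no syt::GFP. That reporter closely follows peptide staining in these larval cells, so brilliant lateral fibres give no assurance about a dark midline. Your scoring would start from a false zero.

At each stage, use separate crosses of your driver to nsyb::GFP and syt::GFP. Stain for GFP and CCAP under identical conditions, and judge the midline against a peptide-rich branch in the same animal. Do this in the pharate adults too, since the larval marker behaviour need not carry over.

Flag peptide-free stretches that only nsyb::GFP reveals as candidate outputs. Confirm them by immunogold electron microscopy, looking for clustered clear vesicles or a dense bar facing a postsynaptic thickening. A T-bar is not required. Even nsyb::GFP is patchy at the larval midline, so score a double blank as "no output detected".

For your comparison, enter the larval arbor as mixed, and describe any new puncta as a change in syt::GFP distribution.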